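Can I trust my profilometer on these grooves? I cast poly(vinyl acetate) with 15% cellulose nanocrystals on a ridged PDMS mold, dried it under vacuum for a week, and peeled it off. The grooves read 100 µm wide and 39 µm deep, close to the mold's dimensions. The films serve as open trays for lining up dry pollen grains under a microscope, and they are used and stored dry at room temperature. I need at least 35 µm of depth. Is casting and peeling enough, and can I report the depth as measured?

Yes on both counts. Keep casting, drying and peeling, and report the profilometer depth.

This composite does have a known weakness when it is made into enclosed channels. Soaking the film and thermally bonding a cover to it can remove half to three quarters of the depth of a cast groove. People making such devices press the dried film on its mold at 90 °C for an hour before demolding, and they measure cross-sections after sealing. For implants they also keep the width near 50 µm, because a wet, soft roof can stick to the floor.

Your trays stay open, dry and at room temperature. They never go through the soak and warm bond, and they have no roof to sag, so the groove you measured is the groove you will use. Pressing would add work and tends to leave grooves somewhat shallower, which could use up your small margin.

Scan several positions on a few films, check that the stylus reaches the groove floor, and report the mean and spread. If the readings stay above 35 µm, load your pollen.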